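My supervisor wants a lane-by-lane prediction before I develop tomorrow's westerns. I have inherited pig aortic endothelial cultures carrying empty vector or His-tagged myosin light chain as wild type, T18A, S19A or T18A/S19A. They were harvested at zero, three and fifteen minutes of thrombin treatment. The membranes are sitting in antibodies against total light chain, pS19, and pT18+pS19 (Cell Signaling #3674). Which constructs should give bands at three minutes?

It is tempting to write "wild type only" under #3674, but that antibody also detects blotted S19A with just T18 phosphorylated. So my prediction is yes for wild type, no for T18A, **yes for S19A**, and no for the double mutant. Under pS19, I'll put wild type and T18A. All four should show total protein, and the vector lanes will identify the endogenous band.

I won't predict how dark S19A will be. The evidence is narrow, covering this antibody in these cells, and only supports the band's presence.

To show that it represents a single phosphate, I'll save lysate for 10% gels with 30 μM Phos-tag and 60 μM MnCl2. They need 30 minutes in transfer buffer with 2 mM EDTA and 15 without before blotting. Using the same three antibodies, I'll look for S19A signal beside the middle form of His-tagged wild type.

Someone may object that #3674 looks perfectly specific in untransfected lysates and under the microscope. It can, but I need validation for this mutant on a membrane.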